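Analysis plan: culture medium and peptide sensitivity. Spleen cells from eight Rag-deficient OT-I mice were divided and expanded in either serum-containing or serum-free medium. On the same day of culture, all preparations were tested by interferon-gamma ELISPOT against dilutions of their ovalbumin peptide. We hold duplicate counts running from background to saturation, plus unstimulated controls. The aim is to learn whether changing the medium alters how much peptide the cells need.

The primary outcome will be log EC50, the logarithm of the concentration producing half the maximal response.

We considered whether a midpoint would adequately describe these cultures. It can fail when a line contains many clones, because a small, very sensitive subset responds far down the dilution series while the majority sets the EC50. Such lines call for a much deeper titration and a comparison of the last positive doses. However, Rag-deficient OT-I mice cannot rearrange their own receptor genes, so their T cells all carry the same transgenic receptor. No subset with a better receptor is present, and the conventional analysis applies.

We will fit a four-parameter logistic curve to each preparation and examine the residuals as a routine check. For each mouse, we will subtract log EC50 with serum from log EC50 without it. A paired t test will assess the medium effect, with the mouse as the experimental unit. We will report the geometric mean EC50 ratio with its 95% confidence interval, and list maximal spot counts separately.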